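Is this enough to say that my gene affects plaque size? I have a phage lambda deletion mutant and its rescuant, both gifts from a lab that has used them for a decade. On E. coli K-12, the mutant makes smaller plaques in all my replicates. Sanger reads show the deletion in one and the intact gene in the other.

Your Sanger reads cover one locus in stocks with ten years of history. Even a trusted lab's viral pair can differ elsewhere by a dozen or more protein-altering mutations, whose effects replicates simply repeat. Sequence both working stocks completely, align them to one reference, and compare their variants. If only the deletion differs, attribute the phenotype to it. Otherwise, rebuild the pair from one clone, resequence and retest. Until then, report the size difference, saying that only the target was verified and other mutations remain possible.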